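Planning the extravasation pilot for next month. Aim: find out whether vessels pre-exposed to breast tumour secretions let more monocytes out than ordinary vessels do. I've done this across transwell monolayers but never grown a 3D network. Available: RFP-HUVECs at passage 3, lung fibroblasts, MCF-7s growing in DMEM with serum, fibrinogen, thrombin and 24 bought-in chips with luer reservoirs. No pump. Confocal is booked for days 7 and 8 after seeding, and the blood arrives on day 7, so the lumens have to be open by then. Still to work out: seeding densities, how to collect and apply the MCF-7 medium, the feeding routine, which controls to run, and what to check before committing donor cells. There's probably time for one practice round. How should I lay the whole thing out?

I'd grow all the networks identically and add tumour medium only from day 5, once lumens are opening. Eight chips go to practice, comparing final densities of 6 and 10 million HUVECs/mL, with 1.5 million fibroblasts/mL, 3 mg/mL fibrinogen and 2 U/mL thrombin. I'll feed EGM-2 daily, resetting a 5 to 10 mm head across the gel, and line the side channels with HUVECs on day 3 to help connect the lumens. I'll drop added VEGF and FGF after 24 hours, but keep them in half the practice chips, since either schedule can work.

For conditioning, I'll rinse 70% confluent MCF-7s, give them endothelial basal medium with 0.5% serum for 24 hours, then spin, filter and freeze aliquots. This goes on at one part to two parts fresh medium, with the chosen supplements restored to full strength, since half or more can distort vessels and make perfusion unreliable. The limit may differ for this milder preparation, so I'll treat one practice chip per condition and check day 7 perfusion.

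The remaining sixteen chips split into six conditioned, six with matching medium incubated without cells, two positive controls with overnight TNF at 5 ng/mL, and two spares. MCF-7 effects may be modest, so TNF makes a negative result interpretable.

Before isolating monocytes, I'll check that 70 kDa dextran crosses each network and stays inside. After washing out treatments, I'll perfuse far-red labelled monocytes at 1 million/mL, image at 4 and 24 hours, and score the fraction outside per chip, recording diameters because narrow vessels trap cells.

If the practice lumens open late, I'll seed earlier. If only treated chips fail, I'll lower the dose. If none open, transwells can still use the blood.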